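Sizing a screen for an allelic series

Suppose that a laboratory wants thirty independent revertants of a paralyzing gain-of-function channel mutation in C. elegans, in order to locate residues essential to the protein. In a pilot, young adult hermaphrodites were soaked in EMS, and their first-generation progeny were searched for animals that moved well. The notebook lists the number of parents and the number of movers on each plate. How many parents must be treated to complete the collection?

It is tempting to divide thirty by the number of movers per parent, but most movers from treated adults may never found a revertant line. An ethylated guanine can be copied correctly several times before it mispairs. After late treatment, the mutation may therefore arise within the F1 embryo, improving movement while missing the germline. Treating young larvae gives it time to become fixed in the parent's dividing germ cells. The pilot should be repeated before it is scaled up.

1. Bleach gravid adults, hatch the eggs overnight without food, and feed the arrested larvae.
2. Apply EMS at L2, although L1 to L3 is acceptable. Wild-type worms are L2 about 16–24 hours after feeding at 20°C. A paralyzed strain may lag, so time its first molt by the pause in pumping. A pale vulval crescent indicates L4, which is later than ideal.
3. Distribute the parents over many plates and search throughout the brood. Single several movers per positive plate, since some will be sterile.
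4. Examine each F2. A heterozygote gives about three-quarters movers, and an occasional homozygote gives only movers. A candidate giving none was probably mosaic.
5. Divide transmitting candidates by fertile candidates. If this fraction is low, treat earlier.
6. Count at most one heritable line per plate, and divide by the number of treated parents to obtain the yield, y. The collection requires about 30/y parents, plus a margin for chance.

Early treatment does not usually flood the screen with siblings. Delayed fixation keeps most clones to a handful of animals, although broods may be smaller.

The evidence for this advice is limited, and mosaicism is inferred from failed transmission. Adults are clearly poor parents, but the L4 penalty is less certain. Stages can be compared in any strain by measuring y for each.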